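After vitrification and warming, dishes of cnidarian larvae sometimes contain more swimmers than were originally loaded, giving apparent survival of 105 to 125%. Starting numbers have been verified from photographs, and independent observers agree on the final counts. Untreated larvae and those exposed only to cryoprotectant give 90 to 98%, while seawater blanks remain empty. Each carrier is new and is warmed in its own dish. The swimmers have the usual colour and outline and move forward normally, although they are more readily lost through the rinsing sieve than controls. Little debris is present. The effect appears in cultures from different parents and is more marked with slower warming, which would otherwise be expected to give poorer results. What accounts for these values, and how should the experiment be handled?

The larvae are almost certainly breaking into pieces that heal and keep swimming. Cnidarian larval fragments can round up, retain their cilia and look like small, normal planulae, so one larva is counted two or more times. This explains the losses through the sieve and the lack of debris. Slower warming probably allows more ice damage and hence more fragments, so the higher values indicate injury. Cracking of the vitrified film, or shearing of weakened larvae during rinsing, could contribute.

To confirm it, make two checks:

- Photograph about 100 swimmers and 100 of each control at the same age and magnification, including everything passing through the sieve. Estimate volume from length and width and compare histograms, expecting a downward shift but no gain in total tissue. A half-volume fragment is still about 80% of normal length, which is easily missed.
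- Warm 20 to 30 larvae individually, keep them in separate wells without sieving, and inspect immediately, at one hour and at 24 hours. Two swimmers in one well demonstrates fragmentation. Pieces present immediately suggest freezing or warming damage, while splitting only in sieved batches implicates handling.

Do not cap the existing values at 100% or use them to rank protocols, since even results below 100% may include fragments. Report them as swimmers per larva loaded, an upper bound on whole-larva survival, and add sizes if you have suitable images.

For the next run, make these changes:

- Count normally shaped forward swimmers at 24 hours, and report yield alongside the ratio of their median volume to that of untreated larvae. The cryoprotectant-only group reveals shrinkage unrelated to cooling.
- Use the fastest warming available, with minimal liquid on the carrier. Keep measuring sizes, since fragments may still form.
- Replace sieving with gentle, stepwise solution changes or wide-bore transfers.
- Follow large and small swimmers separately through settlement and early growth, because fragments may also settle.

Normal larvae vary too much for any size cutoff to separate fragments cleanly. You can recount above the controls' fifth volume percentile, showing how the result changes with the cutoff, or estimate tissue recovery as yield multiplied by the ratio of mean volumes, but neither is validated. For a direct figure, use individual wells and score the proportion of original larvae that yield at least one healthy polyp.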